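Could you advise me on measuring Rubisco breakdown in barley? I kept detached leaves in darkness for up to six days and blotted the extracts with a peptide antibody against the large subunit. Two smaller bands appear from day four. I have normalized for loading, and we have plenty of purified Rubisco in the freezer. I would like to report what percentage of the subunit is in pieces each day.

Use that purified Rubisco to learn how much signal each piece gives. Fragments carrying the complete peptide epitope can still blot much more strongly or weakly than their parent, and loading normalization leaves that difference untouched. Support for this rests on one other protein, so your antibody needs its own test.

1. Digest Rubisco with tenfold steps of a suitable protease. Use mass spectrometry to establish that the products match your leaf fragments, because different pieces cannot serve as standards.
2. Measure matching dilutions by Coomassie and by blot, keeping both linear. This comparison matters most.
3. Divide each band's stain intensity by its sequence mass to approximate relative moles. Blot signal divided by that amount is its response factor.
4. Add digest to already denatured leaf extract to confirm the factors and find detection limits.
5. Divide your leaf signals by their respective factors, then express each as a percentage of their sum. Check the calculation on another stained digest.

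Your percentages will cover only the three tracked forms. Blank positions before day four may simply reflect poor detection.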